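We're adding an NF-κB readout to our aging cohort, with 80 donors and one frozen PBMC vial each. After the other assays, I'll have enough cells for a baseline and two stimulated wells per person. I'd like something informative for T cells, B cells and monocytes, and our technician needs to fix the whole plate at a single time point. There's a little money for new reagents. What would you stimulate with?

I'd use TNF plus LPS in one well and PMA/ionomycin in the other, fixing everything after 15 minutes at 37°C.

1. Leave the baseline in serum-containing medium.
2. Combine TNF (20 ng/mL) and ultrapure LPS (100 ng/mL) for receptor-driven responses in T cells and monocytes. Monocytes need this well because their early NF-κB response to PMA is weak.
3. Use PMA (50 ng/mL) with ionomycin (1 µg/mL) for downstream signaling capacity in T and B cells. PMA alone should shift essentially all of them by 30 minutes, so you can omit ionomycin if your pilot looks as good without it.

If receptor-driven B cell responses matter, replace LPS with R848 (about 3 µg/mL), which also activates monocytes.

Stain for both IκBα and phospho-p65, and include CD45RA, since naive T cell loss can masquerade as altered signaling with age. Pilot 10, 15, 20 and 30 minutes on spare cells, rest every thaw for two hours, and use single-use stimulus aliquots and the same reference donor on every plate.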